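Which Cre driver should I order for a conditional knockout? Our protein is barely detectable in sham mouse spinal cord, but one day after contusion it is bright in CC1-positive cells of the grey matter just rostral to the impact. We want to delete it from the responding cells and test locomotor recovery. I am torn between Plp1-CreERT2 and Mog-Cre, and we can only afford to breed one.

Hold the order, because both could miss your cells. Neurons in that location can acquire CC1 staining by 24 hours after contusion, even when the antibody behaves properly in sham grey matter and injured white matter. The evidence is limited, but checking costs far less than breeding. Stain spare injured and sham sections for your protein and CC1 with SOX10 and NeuN. Choose an oligodendrocyte driver if induction persists, animal by animal, in CC1-positive cells with SOX10-positive nuclei. Missing NeuN is insufficient, since injury weakens it. If the responders are neurons, choose a neuronal driver.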